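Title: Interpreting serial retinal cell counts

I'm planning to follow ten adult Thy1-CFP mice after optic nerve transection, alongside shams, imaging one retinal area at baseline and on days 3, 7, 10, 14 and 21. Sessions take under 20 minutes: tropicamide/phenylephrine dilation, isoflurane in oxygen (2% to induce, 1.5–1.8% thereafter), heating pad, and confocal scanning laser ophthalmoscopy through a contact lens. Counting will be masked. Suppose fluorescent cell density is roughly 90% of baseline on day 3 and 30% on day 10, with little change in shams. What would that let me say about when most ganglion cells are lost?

If your timing proved wrong despite stable shams and masked counts, where would the error have entered? Isoflurane could conceivably alter Thy1-driven expression, but shams receive the same brief exposures, and their steady counts argue against anything approaching a 70% fall.

The step shams cannot check is equating lost fluorescence with death, because axotomy itself reduces Thy1 expression. Some living cells may fade below detection. For most cells still to be alive on day 10, though, more than 20 of every 70 vanished cells would have to be surviving unseen. That is unlikely after complete transection in mice, where death begins within several days and is extensive by the second week. Dimming probably shifts the curve somewhat earlier. Phagocytes containing CFP debris could inflate later counts, but correcting that would only increase the loss.

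You can say that about 60% of the baseline labelled population disappears between days 3 and 10, making this the likely window of most ganglion cell loss, with day 7 helping to narrow it. This describes CFP-positive cells in the imaged area and doesn't date individual deaths. To claim exact survival percentages, add RBPMS staining in a day 10 cohort.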